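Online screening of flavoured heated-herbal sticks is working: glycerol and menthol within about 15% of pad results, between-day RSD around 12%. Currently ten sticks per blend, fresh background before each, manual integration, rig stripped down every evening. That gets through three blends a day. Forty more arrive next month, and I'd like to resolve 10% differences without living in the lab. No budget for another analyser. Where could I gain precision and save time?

Your best gain is probably to run a reference blend every day and report everything relative to it. Extra sticks can't average away a shift that affects the whole day, so I'd drop to five per blend and spend some of the savings on references.

First, split your existing variance into within-day and between-day parts. Detecting a 10% difference with 80% power at the 5% level takes about five sticks per blend if the stick-to-stick RSD is 5%, eleven at 8% and seventeen at 10%. If yours is at the high end, screen with five and replicate further only for the close calls that matter.

Keep one batch of reference sticks in small sealed packs, and run two at the start, middle and end of each day. Split each blend over two days in random order. Standardise the time out of the pack, because menthol escapes and glycerol takes up water. Weigh the sticks, check puff volume daily, and keep device charge and cooling time consistent.

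Next, script the integration with fixed windows tied to each puff, wide enough to include the tails, and one baseline rule. Testing it on your old files will show whether manual integration was adding scatter. Those files can also tell you whether one background per five sticks is enough.

Before cleaning less, plot yield and peak delay against stick number since cleaning. With heated tobacco, line and filter deposits can absorb nicotine, so it reads progressively lower and later. Glycerol and menthol might behave similarly. If they do, trust the earliest sticks, and change the filter and clean the line before drift starts.

If both plots are flat, the nightly strip-down may be unnecessary, and disturbing seals can itself add variation. Try a week with a hot purge each evening, then a leak check and blank each morning. Discard a conditioning stick only if the first consistently reads low. Keep cleaning the heater, but dismantle the rig only when blanks rise or the reference drifts in yield or timing. If carryover appears, look for a cold fitting first.

Five or six blends a day seems a reasonable target. Before the forty arrive, repeat three known blends over three days, including a pair about 10% apart. If they don't separate, use the online method for ranking and settle close pairs with replicated pads.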